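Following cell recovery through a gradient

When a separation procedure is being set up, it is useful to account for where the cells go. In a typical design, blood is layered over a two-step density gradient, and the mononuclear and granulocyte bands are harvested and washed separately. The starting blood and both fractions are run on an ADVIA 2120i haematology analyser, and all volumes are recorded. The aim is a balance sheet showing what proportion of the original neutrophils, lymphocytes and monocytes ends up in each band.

The balance sheet must not be built from three automated differentials. Like the ADVIA 120, this instrument sorts leukocytes using peroxidase staining. Passage through a gradient causes neutrophils to discharge part of their myeloperoxidase, and some consequently fall within the monocyte region. The granulocyte band appears contaminated, neutrophil recovery appears low, and monocyte recovery may even exceed 100%. The nuclear measurements of the baso channel remain valid.

1. Analyse the blood while it is fresh and untreated. Its automated differential is sound, and multiplying each absolute count by the volume loaded gives the input for that cell type.
2. Separate the cells with gentle handling, fixed times and as few centrifugations as possible. Good technique does not remove the need for an independent differential.
3. Read each fraction's leukocyte concentration from the baso channel and multiply by its volume. To dispense a set number of cells, divide that number by the concentration. Discard the automated differential even when no warning appears.
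4. Determine each fraction's composition by lineage-marker flow cytometry or on a stained cytospin. Flow is preferable for scarce monocytes, since a 400-cell slide count leaves an uncertainty of about ±2.3 percentage points on a value of 6%. Whole-blood percentages cannot stand in, because the gradient deliberately changes the mixture.
5. Calculate recovery as the fraction's total cells multiplied by the proportion of a given type, divided by the input of that type. State the source of each proportion.

The evidence for this artefact is narrow and supplies no correction factor, so confirm it locally. Relative to the starting blood, degranulated neutrophils lie further left on the peroxidase cytogram but keep their position on the baso cytogram. As a further check, the baso polymorphonuclear percentage should approximate the independently counted neutrophils plus eosinophils. That channel cannot resolve lymphocytes from monocytes. Instruments based on other principles require their own validation.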